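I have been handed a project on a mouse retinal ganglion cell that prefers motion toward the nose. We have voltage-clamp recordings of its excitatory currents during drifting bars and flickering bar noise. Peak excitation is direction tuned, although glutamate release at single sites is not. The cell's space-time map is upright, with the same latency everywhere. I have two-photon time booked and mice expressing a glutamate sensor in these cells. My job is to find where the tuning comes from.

My first thought was that an upright map means interchangeable inputs. But it only argues against a kinetic gradient. Every bar drives many overlapping terminals, clamped or not, so their shapes are blended. Differences in size, orientation or surround could give nearly as much tuning as timing does.

So mapping single inputs in space and time has to be my main experiment. I will image tiny regions, since merged terminals look too wide, under independent 20 µm black and white bars perpendicular to the preferred axis, until split halves agree. Other bar orientations will expose elongation.

Averaging in 20 ms bins gives me each site's central kinetics, width at half maximum and flanking surround. I will regress each against position, grouping by cell and mouse. Fields that grow toward the side where preferred motion exits, with matching flash kinetics but longer motion responses, would suggest size.

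Only models back this so far, so I must check that my summed fits predict held-out motion at several speeds, then equalize each property and see how much tuning goes.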